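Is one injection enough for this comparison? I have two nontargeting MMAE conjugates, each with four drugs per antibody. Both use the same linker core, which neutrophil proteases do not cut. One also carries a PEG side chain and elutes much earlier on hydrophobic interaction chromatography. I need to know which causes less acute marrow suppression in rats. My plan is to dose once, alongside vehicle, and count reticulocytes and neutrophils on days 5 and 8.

Most people would start with one dose and blood counts within the week, and that is the right choice here.

A short screen can mislead when the question is whether cleavage by neutrophil proteases harms the marrow. That injury seems to accumulate, so a susceptible linker and an equally hydrophobic resistant one may separate only with repeated weekly doses. But your conjugates share a core that those enzymes do not cut. What differs is hydrophobicity, which appears to drive nonspecific uptake and the early injury that your screen measures.

Go ahead and give both intravenously at the same dose. Choose it with care, because a hydrophobic conjugate can severely deplete marrow after just 10 mg/kg. Compare the groups with each other and with vehicle on both days, paying particular attention to reticulocytes. The conjugate without PEG is the likelier to suppress them, and a plasma binding assay would help you check that explanation. You can report an early difference as a difference in acute toxicity, which is what you set out to measure.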